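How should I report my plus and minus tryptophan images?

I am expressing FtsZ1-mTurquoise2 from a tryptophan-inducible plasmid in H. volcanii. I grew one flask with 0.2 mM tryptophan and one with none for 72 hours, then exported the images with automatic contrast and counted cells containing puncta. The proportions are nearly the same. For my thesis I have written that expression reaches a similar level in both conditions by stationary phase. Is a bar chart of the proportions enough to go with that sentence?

The proportion of cells with puncta says little about how much fusion they contain, probably because even a small amount assembles into something visible. Leaky expression in stationary cells can match an induced culture on that score while giving spots about a tenth as bright. Automatic contrast hides the gap, so your sentence is not yet supported.

Go back to the raw files first. Look for several small puncta per uninduced cell versus one big one per induced cell. Alongside your proportions, report puncta per cell, their size and their intensity, and tally rings separately. For whole cells, subtract background from mean pixel value, use a log axis, and include a strain with no plasmid.

This only works if acquisition was identical and could hold a tenfold or greater difference without clipping. If it was not, reshoot. Present both conditions on one display scale, then add a clearly labelled, brightened view of the uninduced cells. Try an upper limit of one tenth of the induced maximum above background and refine it from your values.

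I would also repeat the growth this way:

1. Grow the starter without tryptophan. You need trpA in the genome or on the vector, since feeding an auxotroph switches the promoter on.
2. Dilute into fresh medium and give it 12 to 18 hours to reach a low baseline. Induce a sister flask when you dilute, testing the range from 0 to 0.25 mM.
3. Take pictures at 0, 6, 12 and 18 hours, including a regrown sample of your continuously induced culture.

The dim puncta should give way to midcell rings and be gone at around 12 hours. After continuous induction, something like half the cells may still have foci at 18. Those are probably aggregates, so use less tryptophan or a shorter exposure to it if you see them. That interpretation lacks biochemical proof and the numbers are rough guides, so quote the ratio and timing you measure yourself.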